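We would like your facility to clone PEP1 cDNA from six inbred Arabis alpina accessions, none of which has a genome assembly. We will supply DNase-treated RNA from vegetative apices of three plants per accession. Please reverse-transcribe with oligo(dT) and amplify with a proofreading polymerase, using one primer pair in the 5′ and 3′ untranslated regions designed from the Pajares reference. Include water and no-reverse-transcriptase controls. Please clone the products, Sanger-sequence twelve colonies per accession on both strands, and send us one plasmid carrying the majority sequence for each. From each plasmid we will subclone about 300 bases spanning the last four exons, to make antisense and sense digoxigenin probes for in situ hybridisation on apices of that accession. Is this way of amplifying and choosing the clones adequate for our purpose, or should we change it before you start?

What I need to deliver is a faithful template for about 300 bases of probe, so I am judging each risk by whether it would change that stretch or its hybridisation.

The primers come from Pajares, and a mismatch in another accession's untranslated regions could weaken amplification or favour one transcript. PEP1 can also have duplicated first exons and alternative splice forms, so a single pair may not recover everything expressed. That would matter for a catalogue of transcripts. Here, forms that differ at the 5′ end should still share the region you will subclone, and an outright primer failure would be obvious on the gel.

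Twelve colonies cannot measure isoform proportions accurately, and PCR and cloning may favour shorter products. However, you only need one representative clone, and the full sequence will show whether its last four exons are present and normally joined. Inbreeding makes competing alleles unlikely, while proofreading and agreement among colonies should exclude sporadic copying errors. Even an occasional substitution would barely affect a probe of this length. DNase treatment, the controls and the exon junctions cover genomic contamination.

Oligo(dT) will also prime any polyadenylated antisense RNA from the locus, which is plausible for an FLC orthologue. I would not expect it to masquerade as your clone, because a spliced antisense transcript would not have the junctions of the sense mRNA. Related MADS-box genes are a similarly small concern. The sequences will identify any that amplify, and your probe leaves out the conserved MADS box, where cross-hybridisation would be most likely.

Finally, making each probe from the accession it will be used on removes sequence divergence between probe and target as a meaningful source of weak signal. The absence of genome assemblies costs you little, since we will read the relevant sequence directly.

I am confident that this way of amplifying and choosing clones is adequate for your probes, and I would go ahead as written.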